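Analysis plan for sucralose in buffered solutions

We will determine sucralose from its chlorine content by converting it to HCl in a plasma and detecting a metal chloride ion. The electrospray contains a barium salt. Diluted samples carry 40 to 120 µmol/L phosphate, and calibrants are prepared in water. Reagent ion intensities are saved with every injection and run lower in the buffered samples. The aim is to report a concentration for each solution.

Reagent ion depletion exaggerates chlorine signal loss when the metal is chloride-selective, as lead is, probably because its phosphate product still ionizes HCl. Our metal is barium, whose weak aqueous chloride binding indicates no such selectivity. We will therefore treat lost reagent ions as lost ionizing capacity and normalize as usual.

For every sample and calibrant, we will divide the blank-subtracted BaCl⁺ signal by the summed reagent ion intensity, including hydrates. Concentrations will be read from the normalized calibration line, and routine spiked samples will confirm recovery.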